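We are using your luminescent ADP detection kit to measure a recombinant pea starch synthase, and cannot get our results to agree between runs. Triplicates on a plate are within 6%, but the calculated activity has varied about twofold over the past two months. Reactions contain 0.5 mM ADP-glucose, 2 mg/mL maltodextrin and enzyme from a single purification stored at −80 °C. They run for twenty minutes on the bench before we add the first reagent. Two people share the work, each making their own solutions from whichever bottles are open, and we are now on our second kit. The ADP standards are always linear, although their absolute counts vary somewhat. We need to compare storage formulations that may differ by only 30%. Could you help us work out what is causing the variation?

The likeliest cause is differences between working solutions, especially the maltodextrin, followed by bench temperature. Your tight triplicates and linear standards suggest that pipetting and detection are sound, and some variation in absolute counts is normal.

First, plot your existing results by operator, date, bottle and kit, including the blanks. Then work through these in order:

1. Maltodextrin and buffer. Products and lots differ in chain length, so 2 mg/mL can supply very different numbers of acceptor ends. Prepare shared stocks from single lots and freeze aliquots.

2. Temperature and timing. A 5 °C difference can shift activity by 30 to 40%. Use a block at 25 or 30 °C, prewarm the mixes, and start and stop wells in the same order.

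3. ADP-glucose. Degradation lowers the rate if 0.5 mM is not saturating, and contaminating ADP raises the blank. Freeze single-use aliquots near neutral pH without magnesium.

4. Enzyme handling. Thaw each aliquot once and dilute it just before use in buffer containing 0.1 mg/mL BSA. A steady decline with date would suggest storage loss.

5. Calibration. A wrongly made ADP stock still gives a straight line. Compare old and new standards if available, and run a curve in complete reaction buffer on every plate.

The quickest test is for both people to assay one enzyme dilution with both sets of solutions on the same plate. If the difference follows the solutions, swap components individually, starting with maltodextrin. If it follows the person, compare technique. If all four agree, suspect temperature, enzyme aliquots or the kit change. Include no-enzyme and no-acceptor blanks, and confirm linearity at 10, 20 and 30 minutes with under 10% of the donor consumed.

For the formulation study, compare all candidates on the same plate, normalized to a freshly thawed reference aliquot, using independently stored aliquots on at least three days. Spike ADP into each formulation blank, since additives can affect luminescence. With your precision, that design should resolve a 30% difference.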